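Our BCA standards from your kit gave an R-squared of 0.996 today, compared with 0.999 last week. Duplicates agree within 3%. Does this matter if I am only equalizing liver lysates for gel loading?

No, it doesn't matter. An R-squared of 0.996 with duplicates within 3% is more than adequate for equalizing gel loading. A shift from 0.999 is ordinary variation between runs, and the BCA response curves slightly at the top of its range anyway.

Use today's curve and go ahead. Liver lysates are often concentrated, so if any read above your highest standard, dilute those and assay them again.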